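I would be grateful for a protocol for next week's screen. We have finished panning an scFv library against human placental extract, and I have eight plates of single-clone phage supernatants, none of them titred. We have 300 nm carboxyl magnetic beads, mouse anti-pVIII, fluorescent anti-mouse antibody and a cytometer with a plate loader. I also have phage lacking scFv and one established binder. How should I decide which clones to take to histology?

The key is to add anti-pVIII while the free phage are still in the well. If you wash first, phage that adhere nonspecifically still get stained, and high-yielding clones can resemble binders. Delaying the wash can hold background low and steady from about 10^8 to 10^10 phage/mL. Free phage are thought to mop up excess antibody, leaving enough signal to identify binders, but that mechanism has not been tested.

1. Attach the extract covalently to the beads, and verify it with antibodies against known placental proteins.
2. Dilute your phage lacking scFv across the expected titre range. Run this series and your established binder through the steps below, with and without a wash before the primary. Use the version with the flattest, least variable background, provided the binder remains clear. The evidence comes from a single system and concerns background rather than sensitivity, so this check matters.
3. Combine 100 µL of supernatant with 40 µL of beads bearing about 200 ng of protein, and incubate overnight at 4°C.
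4. **Do not spin, wash or exchange the buffer.** Add anti-pVIII to 1 µg/mL and shake for one hour at room temperature.
5. Centrifuge at 8,000 × g for 10 minutes, adapting this to what your plates tolerate. Discard the liquid and wash once with PBS.
6. Stain with secondary at about 4 µg/mL, then collect 10,000 events per well and take the geometric mean fluorescence.
7. Calculate each clone's value divided by the average of the control series. Two or more is a practical, if arbitrary, pass mark.
8. Titre and sequence the passing clones, then test them on placental sections.

Expect some hits to fail on tissue and some weak binders to be missed, since brightness also reflects antigen abundance, yield and scFv display. Repeat step 2 if you use more anti-pVIII, which could erase the benefit, or if you change beads or add detergent or blocker to the washes.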